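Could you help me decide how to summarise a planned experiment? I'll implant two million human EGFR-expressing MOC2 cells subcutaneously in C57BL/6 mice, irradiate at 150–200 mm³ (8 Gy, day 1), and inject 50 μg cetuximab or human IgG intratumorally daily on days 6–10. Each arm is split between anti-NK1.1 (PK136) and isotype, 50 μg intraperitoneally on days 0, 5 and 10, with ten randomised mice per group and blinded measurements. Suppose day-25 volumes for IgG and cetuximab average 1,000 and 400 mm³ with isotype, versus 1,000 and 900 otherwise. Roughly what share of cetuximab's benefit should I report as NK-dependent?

The obvious reading is about five-sixths. Cetuximab reduces mean volume by 600 mm³ in isotype-treated mice and by 100 mm³ after depletion, so 500 of the 600 mm³, or 83%, is lost.

That attribution would fail if PK136 also removed enough T cells to account for the lost benefit. In C57BL/6 mice, however, most conventional T cells lack NK1.1, which is confined to NK cells, related innate lymphoid cells, NKT cells and small T-cell subsets. The bulk of the T-cell pool is therefore spared. The matching IgG groups also give no sign that depletion weakened tumour control after irradiation generally, and a loss specific to cetuximab fits NK cells recognising antibody-coated targets through CD16.

The straightforward reading holds. Report that roughly 80% of cetuximab's day-25 volume benefit in irradiated tumours was NK-dependent, as defined by anti-NK1.1 depletion. Give the four group means, the treatment-by-depletion interaction and a bootstrap confidence interval for the share.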